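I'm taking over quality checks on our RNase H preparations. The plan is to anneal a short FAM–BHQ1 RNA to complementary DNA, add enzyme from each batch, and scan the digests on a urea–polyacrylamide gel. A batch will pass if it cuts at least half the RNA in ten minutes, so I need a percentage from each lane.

Normally I'd divide product by total fluorescence, but a dimmer intact band would flatter weak batches. Assuming strong quenching could fail good ones, since one FAM–BHQ1 ribozyme substrate is over half as bright as its product on denaturing gels. I should check for that with our RNA. Equal loads of undigested and fully digested probe, scanned unstained and background-subtracted, will give me f, the digested-to-undigested signal ratio. With P as summed product intensity and S as intact intensity, I'll pass batches when P/(P + f × S) reaches 0.5.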